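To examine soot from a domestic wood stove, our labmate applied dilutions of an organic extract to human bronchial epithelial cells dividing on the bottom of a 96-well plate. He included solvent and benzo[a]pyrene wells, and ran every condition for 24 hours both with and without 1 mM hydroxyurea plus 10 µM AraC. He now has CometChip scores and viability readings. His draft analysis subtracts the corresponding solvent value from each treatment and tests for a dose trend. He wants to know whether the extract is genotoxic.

Comet tails form when strand breaks let DNA migrate during electrophoresis. Bulky adducts yield few breaks on their own, because the gaps made during their removal close quickly. Hydroxyurea and AraC delay that closure, allowing a signal to accumulate.

In bronchial epithelium differentiated at an air-liquid interface, the amounts he used also lift damage in solvent controls, and roughly fourfold less is the better starting point. His cells were dividing on the floor of an ordinary plate. Bronchial monolayers like these cope with the usual amounts, so his design and analysis can stand.

He should summarize each culture well by its median percent tail DNA, subtract the solvent value from the same arm, and test the trend across dilutions with acceptable viability. The benzo[a]pyrene wells will show whether metabolic activation and trapping worked. A dose-related rise would support genotoxicity of the extract. If that rise appears mainly with inhibitors, it points to lesions removed by excision repair, although it cannot identify the responsible soot component.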